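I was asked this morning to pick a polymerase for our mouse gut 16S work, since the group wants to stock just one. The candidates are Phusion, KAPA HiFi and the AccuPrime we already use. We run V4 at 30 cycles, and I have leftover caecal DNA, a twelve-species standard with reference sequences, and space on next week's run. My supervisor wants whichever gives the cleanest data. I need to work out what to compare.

Community amplicon reads carry two kinds of artefact, and an enzyme's record on one does not predict the other. Wrong bases mostly disappear with denoising. Chimeras, made when a half-finished strand primes on another species' gene, often get past the caller. Ranking by fidelity would have me solving the easier problem.

So I need to count chimeras directly. I'll amplify the standard and a few caecal extracts with all three enzymes at 20, 25 and 30 cycles. Then I'll enumerate every two-parent join of the references and mark the standard's reads that sit at least three bases closer to a join than to any true sequence. My score is 100 times marked reads over total reads. The unmarked reads give me base errors, raw and denoised.

Could I just use the percentage our pipeline discards? No, because a small number might mean poor detection. I'll check its calls against my marked reads.

I tentatively expect AccuPrime and KAPA to make fewer chimeras, though buffer and cycling could change that. With KAPA I should watch for weak yield and primer dimers. I'll weigh chimeras first, then denoised errors and yield, and keep cycles as low as practical.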